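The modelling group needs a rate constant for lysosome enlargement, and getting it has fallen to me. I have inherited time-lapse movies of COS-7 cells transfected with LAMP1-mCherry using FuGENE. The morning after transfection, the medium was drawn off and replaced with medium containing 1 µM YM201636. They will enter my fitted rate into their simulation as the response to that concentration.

The fit is only useful if 1 µM stayed dissolved. Bench observation suggests that YM201636 readily precipitates with transfection reagents, which one replacement will not clear. Visible swelling proves little, as far lower doses cause some. I will record new movies, giving every dish, including controls, at least three washes in warm complete medium before adding freshly diluted drug. Before fitting, I will look for precipitate and check that mock-transfected and untransfected cells swell alike. If particles appear or the mock cells lag, I will wash more.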